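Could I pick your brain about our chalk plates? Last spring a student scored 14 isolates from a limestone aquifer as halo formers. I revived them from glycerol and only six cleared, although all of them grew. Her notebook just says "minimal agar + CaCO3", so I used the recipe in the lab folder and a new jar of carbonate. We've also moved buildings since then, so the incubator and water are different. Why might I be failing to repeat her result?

My best bet is that the folder recipe differs from hers. Check whether it includes glucose, since her note mentions no sugar. In order of likelihood, I'd consider these causes.

1. The sugar or nitrogen source changed. Glucose in minimal agar can suppress clearing by cave Streptomyces despite good growth. Your aquifer isolates may or may not behave alike, so try leaving it out before adding more. In other bacteria, less glucose, or nitrate in place of ammonium, can allow growth without much acid. Ask her what she used if possible.

2. The chalk is harder to clear. Coarser powder, a heavier loading and deeper plates all hide halos. Use fine precipitated carbonate at 2 to 3 g/l, swirling as you pour thin plates.

3. She scored later or more generously. Read weekly for four weeks, including beneath colonies.

4. The cultures or conditions differ. Subculture twice after revival and check the incubator with a thermometer. Water is unlikely to matter if both supplies were purified.

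To separate these, spot all 14 on the folder base with no sugar and with 5 g/l glucose, each with the new carbonate and the old (or another fine grade). Your six positives serve as controls, and whichever change restores halos points to the cause.

If the eight stay negative, try 10 g/l glucose with ammonium salts and minimal phosphate buffer. Failing that, check their purity and identity, then measure pH and dissolved calcium in chalk broth against sterile controls, which can detect dissolution too weak for a halo.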